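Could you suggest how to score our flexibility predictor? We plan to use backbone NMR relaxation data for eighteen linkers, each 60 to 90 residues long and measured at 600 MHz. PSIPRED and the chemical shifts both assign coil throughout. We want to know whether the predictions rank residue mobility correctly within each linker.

With any correlation along a chain, I first look for classes of residue that would give away the ranking. In folded proteins, loops move more than helices and strands, so recognising secondary structure earns a score by itself. There, a predictor has to beat a rule ranking coil above strand above helix.

That shortcut needs more than one class, and your linkers are entirely coil. The rule would give every residue the same value and could rank nothing.

Ordinary correlation will therefore answer your question. Orient the measurements so that larger means more mobile, calculate Spearman's coefficient separately for each linker, and report the median and spread. You need no secondary structure baseline.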